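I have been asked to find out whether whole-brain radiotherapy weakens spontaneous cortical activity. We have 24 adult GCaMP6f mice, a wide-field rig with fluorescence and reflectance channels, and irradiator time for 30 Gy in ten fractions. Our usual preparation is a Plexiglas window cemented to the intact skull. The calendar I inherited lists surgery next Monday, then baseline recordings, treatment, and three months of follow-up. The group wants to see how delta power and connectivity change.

First I must move surgery to after the last fraction. A clinical course of X-rays can degrade the optical quality of an implanted Plexiglas and cement window. The baseline would be recorded before that damage, and sham windows would never suffer it, so both comparisons would blame the brain. I will give up the baseline and use a separate unirradiated cohort.

Would normalizing save the old calendar? I measure aΔF/(aF₀ + B), where a is transmission and B is background. Pure dimming cancels, but background and blur shrink the amplitude, and poorer signal-to-noise weakens correlations. That looks just like the injury we are seeking.

My new calendar has five steps.

1. I randomize age-matched mice to radiation or sham anesthesia.
2. The radiation group gets 3 Gy on each of ten weekdays, with nothing implanted. The final fraction is day 0.
3. I fit windows in both groups around days 7–14, as scalp condition and weight allow. That interval is a practical guess.
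4. After recovery, I allow a week of head-fixation training.
5. I image everyone near days 28, 56, and 84, matching animal and window ages so that aging cannot pass for injury.

Each session needs a check of raw fluorescence, reflectance, and vessel sharpness at fixed settings. I will correct for hemoglobin absorption before comparing spectra and networks. An even loss across frequencies would make me suspect optics, whereas a selective delta loss above the noise floor would favor biology. A substantial real loss is quite possible.

The evidence for window damage is thin, and its size, mechanism, and dose threshold are unknown. If the group insists on baselines, I must first show that irradiated and sham windows stay optically equivalent in living mice for the whole follow-up.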